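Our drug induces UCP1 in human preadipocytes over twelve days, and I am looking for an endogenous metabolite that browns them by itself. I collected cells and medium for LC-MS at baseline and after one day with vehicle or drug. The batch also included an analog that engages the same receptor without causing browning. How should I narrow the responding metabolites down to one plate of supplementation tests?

Let the analog set your priorities, because even huge drug responses may be irrelevant to browning. Using ANOVA with Tukey's test, favor metabolites for which drug differs from both vehicle and analog, while those two look alike. Count decreases equally, since export can drain an active molecule from cells. Extract every candidate's peak from the raw medium data without a threshold, as dilution can hide it from automatic picking. A rise there earns promotion, but absence does not disqualify. This strategy has limited evidence behind it, so confirm the exact molecules across doses, checking UCP1 and viability.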